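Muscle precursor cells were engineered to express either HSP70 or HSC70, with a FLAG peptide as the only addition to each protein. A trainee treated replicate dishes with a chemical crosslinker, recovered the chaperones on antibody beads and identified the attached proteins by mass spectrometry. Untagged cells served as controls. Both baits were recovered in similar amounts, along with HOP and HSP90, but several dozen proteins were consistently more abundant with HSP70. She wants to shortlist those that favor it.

**1. How do these intensities arise?**

The crosslinker joins neighboring proteins, and the antibody collects the bait with whatever is attached. Each intensity reflects how much of a protein was linked to the recovered chaperone, plus background binding to the beads.

**2. When would weaker HSC70 signals call for a new construct, and do they here?**

They would if partners were captured through wild-type ubiquitin fused to the bait. That design can wipe out HSC70's list yet leave HSP70's intact, probably through degradation driven by lysine 48 chains, and it calls for K48R ubiquitin in both baits. Her proteins carry only FLAG, so there is no fused ubiquitin to mutate. Her constructs can stay as they are.

**3. How should she make the shortlist?**

She should first keep proteins enriched over the untagged controls. She should then normalize the tagged samples to recovered bait and compare log2 intensities between chaperones, using moderated t-tests at a 5% false discovery rate. Proteins significantly higher with HSP70 are reasonable candidates, which she can confirm by reciprocal immunoprecipitation.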